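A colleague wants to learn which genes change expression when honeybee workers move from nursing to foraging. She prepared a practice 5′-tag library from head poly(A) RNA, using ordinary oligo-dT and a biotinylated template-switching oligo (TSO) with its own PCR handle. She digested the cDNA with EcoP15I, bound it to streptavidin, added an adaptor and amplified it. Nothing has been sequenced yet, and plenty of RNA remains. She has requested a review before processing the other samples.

Reads in such a library come from any molecule that survives capture, PCR and size selection. Ordinary oligo-dT can yield byproducts that contain the primer's sequence and clear all three. Possibly, reverse transcriptase copies the primer to its exposed 5′ end and jumps to the TSO, although this mechanism is untested.

The main correction is to put 5′ biotin-TEG on the oligo-dT primer too, which suppresses these byproducts. Poly(A) ends will then bind the beads but should not amplify exponentially. That reasoning would fail if the oligos shared a handle or capture alone selected 5′ ends.

She should proceed as follows.

1. Obtain a primer with 5′ biotin-TEG, an EcoP15I site and 20 bases of oligo-dT, plus a TSO with 5′ biotin-TEG, its unique handle and an EcoP15I site.
2. Reverse-transcribe at least 100 ng of poly(A) RNA with each oligo near 1.2 µM, then hydrolyze the RNA.
3. Generate double-stranded cDNA with about three PCR cycles, using biotin-TEG on both primers.
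4. Digest, capture and ligate an adaptor bearing a degenerate two-base 5′ overhang.
5. Run about twelve cycles from the adaptor and TSO handle. Gel-purify the band corresponding to both adaptors plus roughly 25 bases.
6. Sequence from the ligated adaptor to avoid identical read starts.
7. Measure the share of raw pilot reads carrying the primer sequence in either direction. The improvement is poorly documented, and she can gauge it by testing both primer versions on one RNA sample.
8. Where untranslated regions are poorly annotated, extend genes over the observed tag peaks without overlapping same-strand neighbors, since many tags may otherwise go unassigned.
9. Calculate expression as 1,000,000 × gene tags ÷ all mapped tags, without length correction.
10. Validate by qRT-PCR and favor fold changes over absolute abundance. Internal EcoP15I sites can skew nearby counts about threefold.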